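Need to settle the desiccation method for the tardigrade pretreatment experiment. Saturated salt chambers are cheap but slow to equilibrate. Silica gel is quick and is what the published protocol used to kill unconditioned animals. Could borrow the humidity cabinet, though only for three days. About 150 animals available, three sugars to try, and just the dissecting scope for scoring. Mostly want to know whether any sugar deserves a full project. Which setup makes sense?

Use silica gel. You want to know whether a sugar rescues animals from otherwise lethal drying, and the published protocol is a good starting point, though some untreated animals may survive it even in the same species.

Spend about 20 animals checking that it kills most or all untreated ones in your hands. Even 20 deaths out of 20 is compatible with about 14% survival, so keep a full control group. Use 25 for each sugar and 25 for a no-sugar control, each split into five dishes of five across at least two runs. If several pilot animals survive, drop one sugar and enlarge the groups. Keep the remaining 30 hydrated, divided among the treatments, to catch toxicity. Without a published dose, I would start at 50 mM overnight.

Rinse briefly and dry the animals in equal, minimal droplets, since leftover sugar changes evaporation. Use freshly regenerated gel and put every treatment in each chamber. The dissecting scope is all you need: code the dishes and score coordinated movement at 2, 24 and 48 hours after rehydration. These numbers will only reveal large effects, so pursue a sugar that beats the controls dried alongside it by something like 40 percentage points in both runs.

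The other risk is that silica gel is harsh enough to hide modest protection. If everything dies in the first run, move the remaining animals to a gentler challenge, borrowing the cabinet to give a short humid preconditioning before the gel. Salt chambers are better for the full project, when you can equilibrate several humidities in advance.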